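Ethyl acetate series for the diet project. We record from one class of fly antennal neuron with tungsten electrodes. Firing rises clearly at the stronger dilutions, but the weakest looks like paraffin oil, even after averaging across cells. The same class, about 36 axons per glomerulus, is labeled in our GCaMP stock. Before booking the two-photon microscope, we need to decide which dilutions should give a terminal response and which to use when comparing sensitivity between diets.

1. Keep the weakest dilution. Each imaging trial pools dozens of axons, so it can reveal an increase that an average of ten electrode recordings misses.
2. Estimate a plausible rate increase, Δr, from the spike confidence interval and dose-response curve, because the null only sets an upper bound.
3. Calculate detectability as d′ = Δr√N/σ, where N counts labeled axons and σ is the trial-to-trial standard deviation of firing rate. If Δr is 1.5 Hz and σ is 4 Hz, one neuron gives about 0.4 and 36 give about 2.3. This is a ceiling, since correlated firing and optical noise reduce it.
4. Measure ΔF/F over all the glomerulus's labeled terminals as one region, and average repeats within each fly. Smaller regions sacrifice pooling.
5. Require a signal that exceeds oil and rises with concentration. Evidence for the imaging advantage is narrow, so bracket the threshold on our rig.
6. Collect spike dose-response curves for both diets. Presynaptic inhibition, synapse number and calcium regulation can separate terminal signals from firing, so neither changed nor unchanged fluorescence settles receptor sensitivity.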